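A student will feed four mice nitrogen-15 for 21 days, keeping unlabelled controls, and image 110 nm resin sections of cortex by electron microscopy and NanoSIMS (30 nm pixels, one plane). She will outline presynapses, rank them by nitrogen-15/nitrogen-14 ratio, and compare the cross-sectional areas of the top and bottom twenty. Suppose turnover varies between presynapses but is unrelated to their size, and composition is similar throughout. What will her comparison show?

The question is whether outline size can enter a measurement that is biologically independent of it. Isotope ratio analysis is most straightforward on uniform material, much wider than the beam, that yields plenty of ions. Presynaptic profiles are small and sit in a thin section, so both ion supply and boundaries need examining.

Area itself cancels, because both isotopes are collected simultaneously from the same pixels. Similar composition removes the main reason for differing ion yields, and typical embedding resins contribute little nitrogen. Appreciable bias from dividing small counts would require very few nitrogen-14 ions per outline. A profile of roughly 0.1–0.3 μm² contains about 100–300 pixels, and even at an illustrative 100 counts per pixel it supplies 10,000 or more. With three weeks of feeding giving a ratio of perhaps 0.1 or higher, counting error is roughly 3% or less, and bias is negligible.

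Precision does still depend on size. If counting noise rivalled the true variation, small profiles would be overrepresented at the extremes of the ranking. They would enter both tails about equally, however, making both groups smaller than average without separating them.

Boundary mixing is the other consideration. The beam is wider than a 30 nm pixel, so small profiles take proportionally more signal from their neighbours. To create a directional difference, the surroundings would need to be consistently and substantially more or less labelled than presynapses. For profiles several hundred nanometres across in similarly composed neuropil, mixing should mostly soften the extremes slightly.

The comparison should therefore show no systematic difference in cross-sectional area between the top and bottom twenty, only overlapping distributions with sampling scatter. Ratios should be calculated from summed counts within each outline, and a plot of ratio against area for all profiles should be flat, perhaps with more spread at the small end.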